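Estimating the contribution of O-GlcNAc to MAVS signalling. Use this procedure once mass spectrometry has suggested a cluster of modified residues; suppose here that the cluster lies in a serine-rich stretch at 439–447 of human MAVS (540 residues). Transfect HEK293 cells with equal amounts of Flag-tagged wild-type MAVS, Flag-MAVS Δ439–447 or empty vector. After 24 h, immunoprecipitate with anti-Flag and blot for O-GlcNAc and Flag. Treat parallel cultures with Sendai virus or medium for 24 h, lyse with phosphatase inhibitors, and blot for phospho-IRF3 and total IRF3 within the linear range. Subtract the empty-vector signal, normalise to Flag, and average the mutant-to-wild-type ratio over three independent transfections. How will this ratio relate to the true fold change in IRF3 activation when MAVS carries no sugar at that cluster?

Suppose the mutant expresses well, loses much of its O-GlcNAc signal and gives far less phospho-IRF3, yet the conclusion that the sugar drives signalling proves wrong. The Flag blot checks abundance, the O-GlcNAc blot checks modification and the empty vector checks background. None establishes that sugar is the only functional thing the deletion removed.

A general change in folding or spacing is one candidate, but a fairly weak one. This stretch lies in a largely disordered region, well away from the N-terminal CARD and the C-terminal membrane anchor, and losing nine residues from such a linker would often be tolerated.

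The identity of those residues matters much more. Human MAVS carries its pLxIS motif here, with the sequence DLAIS ending at Ser442. Phosphorylation of that serine by TBK1 or IKK creates the docking site that recruits IRF3 for its own phosphorylation. Deleting 439–447 destroys this site, so the mutant should be severely defective in IRF3 activation whether the sugar helps, hinders or does nothing. Sendai virus will still activate endogenous MAVS in HEK293 cells, but subtracting the empty-vector signal cannot restore the mutant's missing function.

The mutant-to-wild-type ratio will therefore probably be near zero, falling below the true sugar-free ratio and greatly exaggerating any requirement for O-GlcNAc. It could even point the wrong way, since sugar at or beside Ser442 might oppose phosphorylation. A better test uses MAVS-knockout cells reconstituted near endogenous levels with point substitutions at the mapped sites, preserving Ser442 and the motif, with S442A as a docking-defective control. If Ser442 itself carries the sugar, mutation cannot separate the two roles, and O-GlcNAc must instead be manipulated enzymatically on intact MAVS.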